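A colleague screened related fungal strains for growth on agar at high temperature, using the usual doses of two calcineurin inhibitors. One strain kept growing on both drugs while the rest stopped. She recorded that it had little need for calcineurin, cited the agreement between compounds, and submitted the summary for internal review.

The summary probably underestimates dependence. Although the inhibitors bind different partner proteins, both can act incompletely in a tolerant strain, and sensitive relatives cannot exclude that. She should compare two independent calcineurin deletions per background with untreated and treated parents, expecting deletion to be more harmful in this strain. She should also run shaken liquid growth curves, because mutants that hold up on plates can lose that edge in broth. Few direct comparisons support this pattern, so she must measure the gap herself and check for off-target toxicity by treating the mutants.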